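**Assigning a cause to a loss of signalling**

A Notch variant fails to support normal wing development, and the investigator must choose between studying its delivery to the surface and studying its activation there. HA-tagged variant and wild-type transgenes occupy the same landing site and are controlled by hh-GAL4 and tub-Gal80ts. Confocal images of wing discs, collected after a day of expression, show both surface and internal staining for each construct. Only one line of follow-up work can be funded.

Induce for just two hours at 29 °C, then compare how the two proteins advance at 18 °C. Although so brief a shift might seem certain to yield nothing, it can produce detectable Notch in solitary cells scattered through the posterior compartment. The protein is then still in the endoplasmic reticulum, so subsequent movement can be read from a known origin. Day-long expression cannot offer this, since its internal pool includes both outgoing and retrieved receptor.

Fix samples at the end of induction and one, two and four hours later. Locate positive cells at high magnification, using the anterior compartment as background, and image their entire depth. Establish with Calnexin that the initial perinuclear puncta are ER, as they resemble endosomes. Wild-type protein should reach the Golgi in about an hour and the apical membrane in about two.

A variant that remains internal while the control surfaces warrants work on delivery. One that keeps pace favours work on activation, although modest transport delays remain possible. The timings are thinly documented and should be checked against the wild-type control.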